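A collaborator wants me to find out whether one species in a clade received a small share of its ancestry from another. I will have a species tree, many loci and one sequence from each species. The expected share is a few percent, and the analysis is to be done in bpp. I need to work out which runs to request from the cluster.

The cheapest request is one triplet, but I could not tell how much its answer depended on my choices. A decisive verdict on weak gene flow from single sequences can reverse with different species or different accompanying events. It does so for a weak event in Drosophila coding data, and I should check whatever clade I get. Extra triplets would not cover me, because they can all agree against the full analysis.

I therefore need five fits on a random half of the loci, with matching priors. One uses three species. Two use about five, with and without other major events, and two use every species in the same way. The lineages involved stay in throughout. Large runs may take several days each.

I will read Bayes factors above 100 as support and those at or below 0.01 as rejection. This scheme has no proven edge over others and cannot settle a disagreement. Consistent verdicts go to the other half for confirmation. Mixed or inconclusive ones go to my collaborator as unresolved.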